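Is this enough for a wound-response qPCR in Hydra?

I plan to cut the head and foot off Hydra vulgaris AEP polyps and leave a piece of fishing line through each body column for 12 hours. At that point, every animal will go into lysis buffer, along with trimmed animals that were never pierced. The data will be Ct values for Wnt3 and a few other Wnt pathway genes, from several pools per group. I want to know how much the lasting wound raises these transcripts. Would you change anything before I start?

Best answer: Your animals suit the question, so keep them.

AEP causes trouble when the same operation is meant to produce extra heads. With head and foot removed and a line left crosswise through the body for 12 hours, Basel and 105 go on to form ectopic oral structures, while AEP does not. Someone counting tentacles on day four would need one of those other strains.

You are lysing everything at 12 hours, however, and all three strains have upregulated Wnt pathway genes by then. That early rise is exactly what you want to measure.

Put 0.3 mm line transversely through the middle of the column straight after trimming, and leave out animals that heal around it. Trim the unpierced controls in the same session, so that both groups have amputation wounds of the same age. Treat each independent pool as one replicate and normalize to stable reference genes. Go ahead with AEP, and report the fold change over the unpierced group as Wnt pathway induction at 12 hours.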